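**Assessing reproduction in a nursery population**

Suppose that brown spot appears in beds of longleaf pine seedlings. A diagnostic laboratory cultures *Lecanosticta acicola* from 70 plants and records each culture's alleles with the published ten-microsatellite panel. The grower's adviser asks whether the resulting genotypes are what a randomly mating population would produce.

Markers that occupy the same DNA are inherited together, however the organism mates. In this species' reference assembly, MD1 encloses MD11, and MD6 partly covers MD10. The panel therefore supplies at most eight independent loci, and analysing all ten columns biases the association index r̄d toward apparent clonality.

Select the more dependable marker from each pair and retain the other six. Define genotypes afresh, then clone-correct and run poppr's `ia` with 999 permutations. Verify the conclusion with the opposite selections. A rejection that requires both members of a pair suggests redundant markers.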